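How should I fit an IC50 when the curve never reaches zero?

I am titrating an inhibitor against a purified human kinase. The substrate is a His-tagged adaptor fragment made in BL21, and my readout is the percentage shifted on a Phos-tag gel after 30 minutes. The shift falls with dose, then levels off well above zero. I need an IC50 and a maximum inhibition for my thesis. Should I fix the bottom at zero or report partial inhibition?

**Best answer:** Measure the substrate's starting shift before choosing either fit. Proteins can leave E. coli already phosphorylated, even without a kinase domain. Your inhibitor cannot remove that phosphate, so complete inhibition could look partial, and forcing the raw curve to zero would distort the IC50. Evidence on how often this occurs is thin, but checking is easy.

Run the stock with and without alkaline phosphatase on Phos-tag and ordinary gels. Look for a phosphatase-sensitive slow band that appears only with Phos-tag. If you find one, treat the batch with untagged phosphatase until the band stops declining, which also frees occupied sites. Remove the enzyme by Ni-NTA repurification, dialyze into kinase buffer without phosphate or EDTA, and recheck.

Repeat the titration with that single batch, including no-kinase and time-zero controls. For each lane, take f = slow/(slow + fast), then calculate:

Percent activity = 100 × [f(dose) − f(time zero)]/[f(vehicle) − f(time zero)]

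Fit those values. If a plateau above zero persists, partial inhibition is worth investigating.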